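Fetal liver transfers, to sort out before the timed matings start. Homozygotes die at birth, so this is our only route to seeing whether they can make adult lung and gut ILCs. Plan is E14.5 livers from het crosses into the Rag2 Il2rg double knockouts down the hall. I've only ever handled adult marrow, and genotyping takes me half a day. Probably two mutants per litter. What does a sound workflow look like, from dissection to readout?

Hold the livers as cell suspensions on ice while you genotype, and inject the same day, as they tolerate that wait well. The thing to settle before mating is donor marking. Your line and the hosts are probably both CD45.2, and these hosts can retain a few immature lung ILC-like cells, some GATA3-high, that could make a complete block look partial. Not every colony shows this, so stain lung and gut from a few of yours now. Get CD45.1 onto one side, or use lethally irradiated CD45.1 B6 hosts and gate out their surviving ILCs.

Count the plug morning as E0.5 and set up several females together. At E14.5, put each embryo in its own numbered well of cold PBS, lift out the large red liver with fine forceps, and take tail for PCR. Rinse the tissue and tools to avoid maternal or sibling DNA, and start genotyping immediately. A quick alkaline lysis saves hours. Pipette each liver gently in 1 ml of medium with 2% serum and pass it through a 40 to 70 micron strainer. No digestion or red cell lysis is needed, and you can expect roughly 10 to 20 million cells.

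Once you have confirmed mutants, give the double knockouts about 4 Gy. A few hours later, wash and refilter the cells and inject 1 to 2 million intravenously in 150 microliters of PBS. Use three or four hosts per liver, with wild-type littermate livers and irradiated, uninjected hosts as controls. The embryo is your biological replicate, so aim for at least four per genotype across litters. Freeze spare cells in 90% serum with 10% DMSO, which also lets you bank litters and transplant them together.

Bleed at four to six weeks for donor B and T cells, then harvest lung and small intestinal lamina propria at eight to twelve. Gate on donor CD45, exclude T cells carefully, and count ILC subsets using GATA3, RORgt, T-bet and Eomes. If you can't mark the donors, require ST2 and CD25 on lung ILC2s, since the residual host cells lack both, and check that this gate is essentially empty in uninjected hosts. Cells lacking them could also be arrested donor cells, so sort and genotype those. Missing ILCs alongside normal donor B cells argues for a specific defect, whereas loss of everything points to the graft or stem cells.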